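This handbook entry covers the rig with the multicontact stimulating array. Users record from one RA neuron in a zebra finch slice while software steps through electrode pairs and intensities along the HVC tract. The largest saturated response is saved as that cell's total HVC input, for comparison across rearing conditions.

1. Attach each hemisphere, dorsal side down, to a 26° wedge before cutting 300 µm slices. Straight parasagittal cuts lose connections, and no electrode pair can recover them.
2. Do not judge the plane by the nuclei. Their similar distance from the midline does not establish where the axons travel.
3. Begin each project by comparing wedge-cut and flat-cut hemispheres, because the angle has little formal support. Higher maximal currents with comparable single-fiber responses show better preservation.
4. If nothing improves, check the wedge direction and try adjacent angles. Then fix the geometry so that groups remain comparable.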